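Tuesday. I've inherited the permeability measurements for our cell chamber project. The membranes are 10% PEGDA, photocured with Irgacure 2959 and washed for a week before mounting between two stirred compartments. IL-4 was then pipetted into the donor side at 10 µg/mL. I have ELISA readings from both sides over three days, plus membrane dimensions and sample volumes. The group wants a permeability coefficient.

The IL-4 went in a week after the lamp went off. Dilute cytokine and photocured PEGDA would worry me if they had shared the mould, since protein present during radical formation can lose nearly all its detectable signal. These membranes were already cured and washed, so the IL-4 never met that chemistry. I can treat this as ordinary transport data.

First I'll convert receiver concentrations to cumulative mass, adding back what each earlier sample removed. I'll plot that against time and fit the straight portion after the initial lag. Permeability is then P = slope / (A × ΔC), where A is the exposed area and ΔC is donor minus receiver concentration. I need a window in which that difference stays nearly constant.

I'll also total the mass on both sides, as I would for any diffusion cell, because protein can remain in the membrane or stick to the walls. Immediate breakthrough would make me inspect the seal. Then I'll report P with the swollen thickness and the spread between membranes. Nothing here calls for remaking the gels.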